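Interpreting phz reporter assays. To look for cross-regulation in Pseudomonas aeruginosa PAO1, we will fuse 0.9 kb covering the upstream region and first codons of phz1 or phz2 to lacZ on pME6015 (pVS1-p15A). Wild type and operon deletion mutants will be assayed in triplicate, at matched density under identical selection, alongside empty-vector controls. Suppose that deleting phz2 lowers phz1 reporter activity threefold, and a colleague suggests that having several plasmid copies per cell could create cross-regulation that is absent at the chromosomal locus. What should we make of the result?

The result is good evidence that phz2 is needed for full expression of phz1 under these conditions, assuming that the triplicates agree reasonably well. Carrying the reporter on a plasmid is an unlikely explanation for a threefold drop.

The comparison is between two strains carrying the same construct. In Pseudomonas, pME6015 replicates from its stable pVS1 origin at a modest copy number, roughly five to ten per cell. Those extra copies raise the signal in both the wild type and the mutant, so their contribution largely cancels in the ratio. For dosage alone to explain the result, deleting phz2 would have to cut the plasmid content to about a third. The operon encodes phenazine biosynthetic enzymes, which have no evident role in plasmid replication, and the cultures are compared at matched density under identical selection.

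Could the extra promoter copies instead soak up a scarce regulator? That can shift a reporter's baseline or dampen its response, but both strains carry the same few additional binding sites. Deleting phz2 removes just one chromosomal locus, which would barely alter that competition. For the reporter to fall threefold, something acting on the phz1 sequence must still differ between the strains, and the chromosomal copy carries that same sequence in the same cytoplasm.

Subtract each strain's empty-vector background, then report that deleting phz2 reduces expression of the phz1 fusion to about one third of the wild-type level. Because the fusion includes the native leader and first codons, this measures the combined output of transcription and translation. The effect is probably indirect, with the phenazines made through phz2 being plausible mediators. The planned reciprocal assay, with the phz2 reporter in the phz1 deletion, will show whether this positive cross-regulation runs in both directions.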